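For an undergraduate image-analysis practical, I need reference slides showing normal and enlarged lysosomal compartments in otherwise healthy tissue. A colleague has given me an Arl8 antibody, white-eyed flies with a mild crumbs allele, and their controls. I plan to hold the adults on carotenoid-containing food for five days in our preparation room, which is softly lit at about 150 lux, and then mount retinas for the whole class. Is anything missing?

That softly lit room could spoil both reference sets. The mutant's enlarged compartments need light, and the controls' orderly Arl8 rows appear consistently only with bright days. Put the flies under a timed lamp at 25°C, providing 2,100–2,500 lux for 12 hours and complete darkness overnight. Five days suffices, and this mutant's retinas remain intact through ten. These values come from a single laboratory, so check a few slides for control rows and intact rhabdomeres before mounting the rest. Any substitute mutant needs its own exposure pilot, as some degenerate under gentler cycles.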